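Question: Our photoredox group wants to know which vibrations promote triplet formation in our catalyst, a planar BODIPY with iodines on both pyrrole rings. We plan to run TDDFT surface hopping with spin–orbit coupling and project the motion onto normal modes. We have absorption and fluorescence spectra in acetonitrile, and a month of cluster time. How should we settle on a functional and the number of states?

Best answer: You're looking for motions that switch on a nearly forbidden process. They generally do so by blending in a little of some higher state for which it is allowed. The answer then hinges on where that higher state lies, and spectra of the lowest bright state can't tell you.

For your catalyst, the nearly forbidden step is crossing between ππ* states. Strong spin–orbit coupling comes from high-lying iodine lone-pair (nπ*) excitations, and bending out of plane mixes iodine character into the low states. Fitting your spectra would probably lead you to B3LYP, which lowers these charge-transfer states by over 1 eV. You would then risk overrating the bending modes.

Choose by the iodine states instead. At the ground-state geometry, calculate around ten singlets and ten triplets with ADC(2), and add more until both iodines' nπ* states and the lowest excitations into C–I σ* orbitals are present. Repeat with your candidates, including hybrids with about 50% exact exchange. Rule out those that put either class far too low, and rank the rest on ordering and energies. M06-2X and Tamm–Dancoff BHLYP are the likely winners, though neither is a close match. Recheck energies and couplings along an out-of-plane bend, and give the dynamics enough states to include the strongly coupled high ones, probably about six excited singlets and ten triplets.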